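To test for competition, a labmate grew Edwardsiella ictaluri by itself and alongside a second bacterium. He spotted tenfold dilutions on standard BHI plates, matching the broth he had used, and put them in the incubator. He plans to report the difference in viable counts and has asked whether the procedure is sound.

The plating should be repeated with catalase throughout. Standard BHI can leave E. ictaluri growing in patches, and a catalase-positive partner may improve its recovery enough to mask competition. To regain distinct colonies, cool autoclaved agar to 45–50 °C and add filter-sterilized bovine liver catalase to 100 U/mL. Any selective medium needs the same addition and must be assessed against nonselective catalase agar, since unsupplemented BHI may undercount. Evidence is limited to one strain, but plating his pure culture with and without enzyme will reveal whether it needs the help.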